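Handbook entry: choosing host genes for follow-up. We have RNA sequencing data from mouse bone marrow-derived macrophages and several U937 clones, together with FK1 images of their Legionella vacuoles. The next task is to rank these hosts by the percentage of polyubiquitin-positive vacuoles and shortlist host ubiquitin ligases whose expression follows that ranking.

The shortlist depends on the ranking. Because FK1 also recognizes cytosolic polyubiquitin, unchecked counts could select genes that merely track background brightness.

1. Run wild-type and translocation-defective dotA controls in intact cells of every host. Intact scoring normally works in these cell types, with roughly 55–80% of wild-type vacuoles positive. Check each clone anyway, since labs have mixed experience of U937 masking. Masking in Drosophila Kc167 remains unconfirmed.

2. Acquire images with identical, unsaturated settings. Calculate (rim mean − adjacent cytosol mean) / cytosol standard deviation, and ask whether a clear host's excess rim signal would show against the others' cytosol. Secondary-only slides cannot reveal this background.

3. Keep the intact preparations if the controls are plainly distinguishable. Isolation is then optional.

4. If bright cytosol obscures a positive control, isolate vacuoles from every host so that they remain comparable. Break cells gently in cold, isotonic, detergent-free buffer, with protease inhibitors and N-ethylmaleimide to preserve the coat. Follow breakage by microscopy. Remove nuclei and unbroken cells at low speed, spin the postnuclear supernatant onto coated coverslips, then fix and stain.

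5. Score at least 100 vacuoles per replicate against a dotA threshold. Select them independently of ubiquitin, using a membrane marker to reject bare bacteria.

6. After isolation, confirm that low-background hosts score as they did intact and that dotA stays negative. This exposes signal lost or gained in handling.

7. Compare preparations before ranking. A gap that closes suggests masking. For one that persists, examine damage, timing, ubiquitination, and selective loss of fragile vacuoles.

8. Leave obscured scores out of the gene analysis and label them not reliably assessable. Masking supplies neither a correction factor nor proof of equal recruitment.

The contrast formula, buffer, and handling checks reflect general practice and are not a validated protocol.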